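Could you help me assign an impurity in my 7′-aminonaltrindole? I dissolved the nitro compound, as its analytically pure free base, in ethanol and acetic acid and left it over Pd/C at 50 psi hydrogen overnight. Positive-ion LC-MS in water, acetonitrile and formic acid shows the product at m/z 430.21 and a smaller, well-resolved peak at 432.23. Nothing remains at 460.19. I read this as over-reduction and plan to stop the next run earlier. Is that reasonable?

You used the free base in ethanol and acetic acid, so the reaction contained no chlorine source. Hydrogenation in HCl buffer can give a chlorinated amine 34 Da above this product, but that concern does not apply to your mixture. Your impurity is 2 Da heavier than the target, and over-reduction is the sensible reading. Because it has its own retention time, it cannot simply be an isotope peak of the product.

Go ahead with the shorter run, keeping the same solvent and acid. Take small samples at intervals, purging with nitrogen before opening the vessel, and follow the ions at 460.19, 446.21, 430.21 and 432.23. Stop when the first two, the nitro compound and the hydroxylamine, are gone. Filter promptly through Celite and keep the catalyst cake wet. If 432.23 grows before conversion is complete, try a lower hydrogen pressure.

Purify the batch you already have. Opening of the ether bridge would explain the added hydrogen, but mass alone cannot locate it, so isolate the impurity for NMR if you need its structure.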